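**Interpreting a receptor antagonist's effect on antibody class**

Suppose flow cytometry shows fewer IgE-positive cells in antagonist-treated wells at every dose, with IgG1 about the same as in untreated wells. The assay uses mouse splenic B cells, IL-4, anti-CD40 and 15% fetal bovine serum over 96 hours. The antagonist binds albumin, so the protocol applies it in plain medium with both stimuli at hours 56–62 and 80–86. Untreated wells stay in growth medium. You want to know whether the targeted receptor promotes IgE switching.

The final IgE-positive percentage reflects the medium the cells pass through as well as the drug. IL-4 and anti-CD40 drive switching, while glucocorticoid activity in fetal bovine serum acts directly on the B cells to support the switch to IgE. Two 6-hour stretches without serum are sufficient to lower IgE with little change in IgG1. In this layout, even an inert antagonist would appear selective.

Repeat the assay with that activity replaced and the handling matched.

1. Grow the cells for the first 48 hours in serum medium with 10 ng/mL IL-4 and 1 µg/mL anti-CD40. Use 5 ng/mL and 0.5 µg/mL, respectively, from then on.
2. Prepare serum-free dosing medium with both stimuli and **100 ng/mL corticosterone**. Dexamethasone works at the same concentration, but also raises IgG1 slightly. For drugs compatible with added protein, use 2% B-27, which gives complete restoration. Here its albumin would bind the antagonist.
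3. Divide that one batch into antagonist and vehicle portions. Equal steroid dosing is essential, since steroid can raise IgE in its own right.
4. At hour 56, wash **both treated and control wells** into their dosing media for six hours.
5. Wash again and return the cells to serum medium with the stimuli.
6. Repeat at hour 80, again including the steroid.
7. At hour 96, measure IgE-positive and IgG1-positive cells as percentages of live B cells.

Corticosterone restores IgE switching, but it does not necessarily bring it to the same level as continuous serum. Use the vehicle wells from step 4 as the reference. If IgE is still consistently lower with the antagonist, attribute that difference to the compound. If the difference disappears, drop the claim that it inhibits IgE switching under these conditions.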